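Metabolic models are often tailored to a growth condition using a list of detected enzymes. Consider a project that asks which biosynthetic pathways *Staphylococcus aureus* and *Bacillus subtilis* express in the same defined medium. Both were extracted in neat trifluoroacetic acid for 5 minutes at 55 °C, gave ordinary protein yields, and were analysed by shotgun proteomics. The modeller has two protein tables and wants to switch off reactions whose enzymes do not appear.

Establish that the extraction supports deep identification before removing any reaction. This acid protocol suits *Bacillus*, but in *S. aureus* it may deliver roughly one peptide for every three that bead-beating would. Enzymes missed during preparation would then look like metabolic differences between the species. Ordinary yields offer no protection against this error, and neither does complete killing.

Return to the *S. aureus* strain, grown in the project's medium, because little is known about how the shortfall varies with growth conditions. From a single culture, extract three portions with acid and three by bead-beating in buffered 8 M urea (0.1 mm silica, three 45-second bursts at 6.5 m/s, 90-second pauses). Clean up and digest the extracts, then measure equal peptide masses with one acquisition method. Search without match-between-runs, so that weak samples cannot borrow identifications.

Count fully cleaved peptides and calculate coverage as proteins with at least two peptides divided by protein-coding genes. If acid falls clearly behind, rebuild the enzyme list from bead-beaten cells. Even good single runs often cover only 35–55%, so an undetected enzyme may still be present.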